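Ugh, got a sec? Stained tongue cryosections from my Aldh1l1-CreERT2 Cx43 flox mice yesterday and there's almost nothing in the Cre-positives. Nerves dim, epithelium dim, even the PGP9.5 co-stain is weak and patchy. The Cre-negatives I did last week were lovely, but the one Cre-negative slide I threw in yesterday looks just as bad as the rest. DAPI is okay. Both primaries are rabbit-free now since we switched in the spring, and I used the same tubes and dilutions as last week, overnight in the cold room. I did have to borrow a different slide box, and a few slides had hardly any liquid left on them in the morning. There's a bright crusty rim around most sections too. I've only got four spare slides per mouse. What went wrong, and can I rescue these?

The sections almost certainly dried out overnight in the borrowed box. That explains the crusty rims, and the equally poor Cre-negative argues against a genotype effect.

Rescue is worth trying, though drying damage is often permanent. Soak the coverslips off in PBS, wash three times for 10 minutes in PBS with 0.1% Triton, reblock and restain. Use these for qualitative images only.

Before committing your spares, stain one Cre-negative slide. Use a hydrophobic pen ring, 200 to 300 µl of antibody and a level, sealed box lined with wet towels, away from the cold room fan. If it stays wet but is still dim, try fresh secondaries, then fresh primaries. Once it looks good, run one spare per mouse, with both genotypes together.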